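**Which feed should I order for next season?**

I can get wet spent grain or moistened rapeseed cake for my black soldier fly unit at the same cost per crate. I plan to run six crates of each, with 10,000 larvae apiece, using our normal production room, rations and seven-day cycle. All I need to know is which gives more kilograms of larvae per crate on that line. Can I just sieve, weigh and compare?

Yes, total harvest weight answers your question.

Extra care is needed when people use growth to rank nutritional value. Bulk feeds warm themselves differently, and some run over 20 °C apart at the core midway through rearing despite similar readings at the end. That kind of comparison needs daily temperatures, because growth may reflect more than nutrients.

You want kilograms from your own line, and you are testing with the crates, room and schedule you will actually use. Any warming will also occur in production, so whatever it does to the larvae belongs in your result. Cooling the test crates would make them less representative.

Stock all twelve from the same batch of larvae, and assign feeds to rack positions at random. Harvest at the same age, sieve equally thoroughly, and weigh each crate's larvae separately. Calculate the mean for each feed and a confidence interval for the difference, treating crates as replicates.

If one feed wins by clearly more than the crate-to-crate noise, order it. If they are close, take the one with the more dependable supply.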